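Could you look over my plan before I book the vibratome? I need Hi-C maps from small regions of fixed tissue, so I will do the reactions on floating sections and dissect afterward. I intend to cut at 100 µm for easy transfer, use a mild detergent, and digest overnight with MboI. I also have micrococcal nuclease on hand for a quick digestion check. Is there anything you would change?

Cut at 8–10 µm, about a tenth of your planned thickness. Thick slices transfer easily, but you should expect MboI to digest them poorly, leaving few ends to ligate.

Let fixation supply the strength. Give small blocks 4 h in 1% paraformaldehyde at 17°C, quench with glycine, and section in ice-cold PBS. Lyse for 20 min on ice with 0.2% Tween-20. Then use 1.2% SDS for 1 h at 65°C, which thin liver sections fixed this way withstand, followed by 1% Triton X-100 for 15 min at 37°C. Digest overnight and fill in with biotin for 2 h, both at 37°C, then ligate for 8 h at 25°C.

Use your micrococcal nuclease only to check fixation, looking for clear nucleosomal bands. It digests sections that are too thick for MboI and would falsely reassure you.

The thickness limit comes from mouse liver, so first try several thicknesses of your tissue with MboI itself. Accept one only if the DNA drops to a shorter smear on a gel and regains a sharp high-molecular-weight band after ligation.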